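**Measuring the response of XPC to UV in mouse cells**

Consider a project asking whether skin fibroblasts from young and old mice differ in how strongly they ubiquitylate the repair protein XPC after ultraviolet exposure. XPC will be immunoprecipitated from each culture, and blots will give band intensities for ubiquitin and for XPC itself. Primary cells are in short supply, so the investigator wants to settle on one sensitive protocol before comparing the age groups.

The customary way to gain sensitivity is to preincubate cells with a proteasome or p97/VCP inhibitor, but this can suppress the very reaction under study. In human cells, an hour with MG132 or NMS-873 greatly reduces UV-induced ubiquitylation of DDB2, and NMS-873 impairs that of XPC as well. A similar loss in mouse fibroblasts could flatten the response in both age groups and hide a real difference.

Outcomes with these inhibitors differ among laboratories, and mouse cells need not behave like human ones. The most useful step is thus a small comparison made before the main cultures are committed.

First, divide a culture from each age group among four dishes. Give two the candidate inhibitor on the intended schedule, such as 10 µM NMS-873 for one hour, and give the other two solvent. Irradiate one dish from each pair. Conditions that work for human DDB2, namely 30 J/m² UV-C and a 15-minute recovery, offer a starting point.

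Next, prepare denaturing lysates in 1% SDS. Lower the detergent concentration by dilution, digest the DNA with 0.25 U/µL Benzonase, and immunoprecipitate XPC. Detect ubiquitin and XPC within the linear range of the imager, and calculate the following for each dish:

Relative ubiquitylation = (ubiquitin / recovered XPC) ÷ (the same ratio for unirradiated solvent)

The first division corrects for uneven recovery, and the second places all four dishes on one scale. The induced signal is the irradiated value minus the unirradiated value under the same treatment. This difference is the quantity to judge, since an inhibitor can darken both lanes while narrowing the gap between them.

Finally, choose one protocol for all the animals. If the induced signal is maintained or improved in both age groups, the inhibitor may be used as tested. If it declines in either group, compare young and old cells without pretreatment.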